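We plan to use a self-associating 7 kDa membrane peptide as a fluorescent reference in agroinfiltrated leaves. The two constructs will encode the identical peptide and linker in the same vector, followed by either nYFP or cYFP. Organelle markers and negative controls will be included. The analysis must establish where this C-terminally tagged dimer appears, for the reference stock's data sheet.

A hasty map from one pairing can leave out an organelle when a tiny membrane protein binds a different partner, since the reciprocal pairing may show additional sites. Here the partners are identical and tagged at the same end, so exchanging fragments returns the same two constructs. N-terminal tags could change the location and would matter for claims about the native peptide, but the data sheet describes only this reagent. We will therefore image the single pairing against its controls, score marker overlap in cells chosen without regard to it, and report the location of the C-terminally tagged dimer.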